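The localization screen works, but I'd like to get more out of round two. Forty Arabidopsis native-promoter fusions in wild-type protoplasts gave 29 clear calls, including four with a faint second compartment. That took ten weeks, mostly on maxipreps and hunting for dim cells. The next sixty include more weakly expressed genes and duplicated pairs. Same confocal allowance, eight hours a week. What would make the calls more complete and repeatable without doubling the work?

I'd put a red transfection marker on the same backbone and automate finding the cells, which tackles your biggest loss of confocal time. A nuclear marker driven by UBQ10 works well, or you can cotransfect one if the clones already exist. Select intact cells by the marker, so that you don't favor overexpressers, then use a low-power tile scan to save positions for high-resolution imaging.

Replace maxipreps with transfection-grade midipreps or outsource them. About 10 micrograms of DNA per 20,000 protoplasts is usual, so one midiprep should cover several repeats. Pilot this with three constructs from round one, and keep one with a faint second compartment as a sensitivity control in every batch.

For completeness, remember that weak expression hides minor pools, and that an abundant paralog can keep one undetectable even at longer exposures. How often that happens is unknown, so retest selectively. Run duplicated pairs on the same day. Where the stronger partner has an extra compartment, or proteomics or genetics suggests one, transfect the weaker partner's native-promoter fusion into wild type and the stronger partner's knockout in parallel, with matched settings. Order healthy single mutants now so you have time to verify them. Add a UBQ10 version in wild type as a second test, though signal only there could be mistargeting. Report each location with the genotype and promoter that revealed it. Record other compartments as not detected, and reserve claims of exclusive localization for stronger evidence.

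Take two exposures per cell, one unsaturated and one that lets the main compartment saturate, with marker-only cells of each genotype treated identically to define autofluorescence. Fix the imaging time, around 16 to 24 hours after transfection, and score about ten cells from each of two independent preparations, blind. Require a second compartment to appear in both and overlap an organelle marker in single optical sections. Your four faint calls deserve the same check.

Check expression data before cloning, since a promoter that is silent in mesophyll won't repay any hunting. Send those genes, and anything still blank after 15 minutes, to a second tier with a UBQ10 promoter, labeled as such, or to root protoplasts. Use mNeonGreen for new weak fusions, and save split GFP for the few suspected hidden pools that matter. Six new constructs a week, with two confocal hours reserved for follow-ups, should take about twelve weeks including repeats.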